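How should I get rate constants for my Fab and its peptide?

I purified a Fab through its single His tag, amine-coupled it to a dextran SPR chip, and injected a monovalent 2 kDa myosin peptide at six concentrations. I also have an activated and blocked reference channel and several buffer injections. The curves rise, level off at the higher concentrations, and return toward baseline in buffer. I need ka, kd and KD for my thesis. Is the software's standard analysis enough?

Yes, use double referencing and a global 1:1 fit.

The time to hesitate with a Fab and a small peptide is when the Fab is held on an anti-His surface by one tag. There, antigen binding can apparently release extra Fab, which buffer blanks cannot reproduce. The curves sag and end below zero, and you need separate fits, with association cut before the downturn and dissociation given a free offset.

Your Fab is amine-coupled. Its tag served only for purification, and covalent bonds hold it on the chip, so that route of loss is closed. You can proceed as usual.

1. Subtract the reference channel from every cycle to remove bulk refractive index changes, and zero each curve just before injection.
2. Subtract the referenced buffer injections to remove shared drift and injection artifacts.
3. Inspect the raw reference trace for peptide binding, and confirm that the corrected curves have no downturns or negative tails.
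4. Fit both phases at all concentrations together to dR/dt = ka × C × (Rmax − R) − kd × R. Here R is the response and C is the molar peptide concentration, which becomes zero during dissociation. Share ka, kd and the surface capacity Rmax across the curves.
5. Calculate KD = kd/ka.
6. Check that the residuals scatter around zero and that Rmax is plausible. A 2 kDa peptide on a 50 kDa Fab can give at most about 4% of the immobilized response, and often gives less because coupling inactivates some Fab.

Keep the full association curves and let dissociation decay to zero. On a stable surface, trimming data and adding offsets would only cost precision.

In your thesis, state that the constants describe an amine-coupled Fab, since both antibody format and attachment can affect measured affinity.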